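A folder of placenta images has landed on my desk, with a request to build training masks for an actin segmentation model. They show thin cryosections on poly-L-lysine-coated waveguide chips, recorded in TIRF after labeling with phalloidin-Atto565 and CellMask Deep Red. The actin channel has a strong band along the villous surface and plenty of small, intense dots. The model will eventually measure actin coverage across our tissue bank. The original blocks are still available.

Normally I would threshold the actin channel and tidy the masks, but that could teach the model to call staining deposits actin. On these chips, phalloidin plus CellMask produces dense spots that are absent with phalloidin alone. Both the Atto565 and Atto647N conjugates are affected, which points to the combination.

I'll annotate the scattered dots as probable co-staining artifacts and exclude them. The surface band fits the microvillous border, so it remains interpretable.

For the main training set and the coverage measurements, I'll request sections stained with phalloidin at about 1:100 for 15 minutes, without membrane dye. Any membrane reference should be an adjacent section on its own chip, with CellMask at 1:2,000 and nuclei stained on both for matching. That dye also labels the chip, so its background needs bleaching through the waveguide to a steady level before acquisition.

This rests on limited observations, with no known correction factor. I'll therefore ask for one co-stained neighbor, imaged under the same settings. If the dots also appear without CellMask, I need another explanation.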